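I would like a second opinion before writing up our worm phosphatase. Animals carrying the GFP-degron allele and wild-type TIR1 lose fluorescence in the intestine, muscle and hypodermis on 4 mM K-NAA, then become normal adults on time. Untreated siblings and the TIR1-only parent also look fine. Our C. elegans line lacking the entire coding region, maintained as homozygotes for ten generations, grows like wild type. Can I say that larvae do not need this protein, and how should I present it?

Yes, you can say that for your culture conditions. Normal growth on one auxin is doubtful when the claim rests on degradation alone. IAA and K-NAA can produce different phenotypes despite similar GFP loss, so in that situation you would test each at 4 mM with matched controls before accepting the result.

Your deletion line settles the matter independently. Those animals cannot make the phosphatase, and after generations as homozygotes they receive none from their mothers. A null allele is the very check you would use to confirm an important degron negative, so adding IAA plates would not change your conclusion.

Go ahead with the write-up. Lead with the deletion, showing its genotyping and its developmental timing beside wild type. Give the number of animals scored and the percentage reaching adulthood. Then present the degron experiment as supporting evidence, stating that it used 4 mM K-NAA and including the images and controls. Conclude that the phosphatase is not required for larval development under the conditions tested.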